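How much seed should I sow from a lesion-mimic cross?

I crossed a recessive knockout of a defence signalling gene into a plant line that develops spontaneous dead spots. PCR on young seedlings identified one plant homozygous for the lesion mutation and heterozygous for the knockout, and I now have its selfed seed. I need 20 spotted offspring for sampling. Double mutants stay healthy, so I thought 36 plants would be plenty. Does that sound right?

Plan on about 120 plants until you have seen whether knockout heterozygotes form spots in this background. Your 36 assumes that they do, but the allele was called recessive for a different trait. If cell death requires a signal to pass a threshold, losing one copy may be enough to prevent it. In Arabidopsis atips1, for example, one defective copy of SID2 prevents lesions. Similar behaviour would leave you with only about nine spotted plants.

To find out, induce a small batch alongside the lesion mutant, matching age, light and day length. Genotype both healthy and spotted plants, and test the counts against 3:1 and 1:3.

Then calculate the spotted fraction as p = a/4 + b/2 + c/4, where a, b and c are the spotting frequencies with zero, one and two knockout alleles. For about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least 20, and add seed for failed germination. If heterozygotes all form spots, p is 0.75 and your plan works. If none do, p is 0.25 and you need the larger sowing.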